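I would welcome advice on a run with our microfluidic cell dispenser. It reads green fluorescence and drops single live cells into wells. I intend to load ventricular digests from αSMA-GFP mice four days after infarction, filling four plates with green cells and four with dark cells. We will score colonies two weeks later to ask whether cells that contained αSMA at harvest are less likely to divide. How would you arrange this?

Move the harvest to day 10, and keep some dark cells for an αSMA stain. Your dispenser reads the same reporter as a conventional sorter and inherits the same mismatch. In these hearts at day 4, green cells mostly contain αSMA, but roughly four fifths of the cells containing αSMA are dark. They would be eligible for your comparison plates, and a colony could be credited to an αSMA-negative founder that actually carried the protein. Checking the green wells would never reveal this.

At day 10, GFP identifies most αSMA-positive cells as well as giving a mostly pure population. The price is that your answer will concern the later scar and will not cover the early response.

Digest the ventricles, gate out 7AAD-positive dead cells, and set the green threshold against uninjured fibroblasts. Dispense both sets of plates. Fix the spare dark cells immediately, since your question concerns their state at harvest. Expect little αSMA staining, and with that result score the dark plates as your day 10 αSMA-negative group.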